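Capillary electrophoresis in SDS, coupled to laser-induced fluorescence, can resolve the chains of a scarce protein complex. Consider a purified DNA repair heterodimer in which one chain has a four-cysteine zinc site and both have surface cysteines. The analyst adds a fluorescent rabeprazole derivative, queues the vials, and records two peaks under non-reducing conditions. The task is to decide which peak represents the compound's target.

Each peak shows where a disulfide-linked label sits at separation, which may differ from where it first attached. Free thiols can remove it or relay it between chains, and blocking them afterwards comes too late. Cysteines coordinated to zinc, however, largely withstand N-ethylmaleimide while remaining reactive towards the probe. Therefore, expose the reductant-free complex to 20 mM N-ethylmaleimide for 10 minutes, then add probe to 1 µM in the same vial. After 2.5 minutes, denature without reductant and inject promptly. The peak that persists or grows is the likely target.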